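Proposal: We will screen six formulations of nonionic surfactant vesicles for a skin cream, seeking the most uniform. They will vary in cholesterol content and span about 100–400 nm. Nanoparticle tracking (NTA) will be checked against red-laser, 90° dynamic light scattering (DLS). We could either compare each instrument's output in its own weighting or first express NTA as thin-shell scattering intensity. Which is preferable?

Review: The second option looks more rigorous, but it lays a humped curve over the distribution whose width you want. Whatever lies away from the hump contributes little, so wide and narrow populations can come to resemble each other. Your hump would sit near 225 nm, with a blind spot near 350 nm. A formulation rich in 350 nm vesicles might therefore win the screen.

This is the likely explanation for what happens with extruded phosphatidylcholine, where converted relative variance is typically 40% lower than the DLS polydispersity index (PDI) and the means are no better matched. It has not been established for surfactant vesicles.

I would provisionally take the first option. Derive number-weighted distributions by iterative maximum likelihood, starting flat and ending when chi-squared changes by less than 1%. Compare each mean with the cumulant diameter, and each variance over squared mean with PDI. Before committing, repeat the calculation with conversion across several preparations. If converted widths persistently undershoot PDI while native ones lie closer, choose your formulation on native relative variance and PDI together.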